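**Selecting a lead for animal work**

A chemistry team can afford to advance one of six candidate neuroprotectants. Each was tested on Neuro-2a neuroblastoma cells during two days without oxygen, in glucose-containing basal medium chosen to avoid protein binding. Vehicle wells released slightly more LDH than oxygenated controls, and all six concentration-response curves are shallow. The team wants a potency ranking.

Potency cannot be estimated when there is almost no injury to prevent. The first suspect here is the absence of serum. Serum drives protein synthesis, a large ATP expense, and without that expense neuroblastoma cells may survive on glycolysis.

Rebuild the assay before fitting curves:

1. Deoxygenate growth medium with the full 10% fetal calf serum overnight, and apply it with the candidates as exposure begins. Do not starve the cultures first.
2. Establish timing in a one- to three-day pilot, with and without serum, against oxygenated controls. This check matters because the evidence rests on a single line, and certain non-neuronal tumour cells respond in the opposite direction.
3. Subtract a cell-free medium blank from both the sample and its condition's Triton-lysed maximum, then take their ratio.
4. Repeat the curves where damage is clear but incomplete, with 5 µg/mL cycloheximide as the protective control.

Finally, measure protein synthesis with the best candidates. Anything that slows translation is expected to protect, so the top-ranked molecule may simply lower energy demand.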